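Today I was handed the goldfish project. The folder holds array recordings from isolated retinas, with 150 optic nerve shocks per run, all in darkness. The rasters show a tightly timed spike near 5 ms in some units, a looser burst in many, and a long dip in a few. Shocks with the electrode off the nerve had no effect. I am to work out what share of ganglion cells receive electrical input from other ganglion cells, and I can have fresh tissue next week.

A quick count of bursting units could greatly overstate that share. I would be calling every burst coupling, when driving the nerve might simply leave cells more excitable for a moment. Dropping units with antidromic spikes won't rescue the count, and the off-nerve control tells me only that the nerve must be stimulated.

So I need next week's tissue. I'll record each unit before and during 100 µM meclofenamic acid, keeping those above 1 Hz so that a dip can show. For burst and dip separately, I'll compare binned rates with the 320 ms preceding the shock, using a trial bootstrap and Bonferroni correction.

A vanished dip will be my sign that the gap-junction blocker worked. Any burst still present stays out of my coupling tally. I couldn't declare it intrinsic, though, because residual coupling, excitatory synapses and efferent fibers would remain possible. My expectation rests on limited salamander evidence, so goldfish must answer for itself.

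For the existing folder, I'll write that the bursts depend on nerve stimulation and that their mechanism is unknown.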